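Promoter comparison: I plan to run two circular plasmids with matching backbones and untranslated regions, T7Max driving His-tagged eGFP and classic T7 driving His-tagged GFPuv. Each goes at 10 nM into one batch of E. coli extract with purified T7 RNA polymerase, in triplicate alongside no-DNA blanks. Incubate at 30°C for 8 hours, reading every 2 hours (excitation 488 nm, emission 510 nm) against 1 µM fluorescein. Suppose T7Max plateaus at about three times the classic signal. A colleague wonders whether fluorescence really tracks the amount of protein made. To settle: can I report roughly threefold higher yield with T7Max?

Let's start with what the reader detects: mature chromophores, weighted by how well they absorb at 488 nm and emit at 510 nm. Could fluorescence fail to track protein? The blanks handle extract background, and eight hours gives ample maturation time with reasonable aeration. For a single reporter, we would hardly expect a threefold distortion.

But we have two reporters. eGFP is excited best near 488 nm, whereas GFPuv peaks near 395 nm and has only a minor band around 475 nm. Now suppose the promoters are equally good and make identical amounts of protein. We would still see eGFP glowing severalfold brighter, as a rough estimate, which could explain our entire result. Fluorescein cannot correct that, because it scales both signals by the same factor. The different coding sequences may also translate differently, so even correcting brightness would not isolate the promoter.

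So we cannot report threefold higher yield, and T7Max may have no advantage here at all. We should put the identical His-eGFP sequence behind both promoters and repeat. For existing reactions, a quantitative anti-His blot or purified standards of each protein would give us yields, but only as a comparison of the two whole constructs.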